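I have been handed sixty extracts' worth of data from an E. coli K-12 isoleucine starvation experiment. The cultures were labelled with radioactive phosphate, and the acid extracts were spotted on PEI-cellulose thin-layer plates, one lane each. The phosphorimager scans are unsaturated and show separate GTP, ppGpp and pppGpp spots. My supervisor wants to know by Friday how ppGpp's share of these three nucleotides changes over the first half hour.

Sixty bacterial extracts make me wonder whether run order matters. On an ion-pair C18 column it could, because ppGpp can split into sharp and flat components after 30–50 injections, long before the column wears out. Accumulated divalent metals are the probable cause. In that setting I would schedule washes with 50 mM EDTA at pH 8.0 and keep anion exchange in reserve.

These samples, however, each travelled up their own lane of a plate. There is no reused column in which deposits from one extract could affect the next, so I can quantify the spots in the ordinary way.

I will outline each whole spot and subtract the signal from an equal area of nearby background. Assuming uniform labelling, I will divide by the number of phosphates, which is three for GTP, four for ppGpp and five for pppGpp. With those corrected values, the share is ppGpp / (GTP + ppGpp + pppGpp). Then I will plot that share against time for each culture and send the curves on.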